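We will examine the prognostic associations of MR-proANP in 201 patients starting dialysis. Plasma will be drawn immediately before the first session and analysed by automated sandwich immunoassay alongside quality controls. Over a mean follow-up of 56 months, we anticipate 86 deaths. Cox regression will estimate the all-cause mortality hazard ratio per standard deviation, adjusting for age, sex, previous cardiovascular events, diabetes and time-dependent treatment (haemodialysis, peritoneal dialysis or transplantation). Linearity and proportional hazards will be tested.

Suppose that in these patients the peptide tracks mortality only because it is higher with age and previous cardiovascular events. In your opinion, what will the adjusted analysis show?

Under your supposition, MR-proANP carries no information about mortality once age and previous cardiovascular events are known. Both are in your model, so the question is whether the adjustment can remove their contribution reliably.

One concern is overfitting. You have seven coefficients, counting two for treatment, and 86 deaths, or about twelve deaths per coefficient. Serious distortion becomes likely with only a few events per coefficient, or when predictors are nearly collinear, and neither should apply here. Any remaining small-sample bias would mainly exaggerate existing effects slightly, and would not systematically create one for a peptide whose true coefficient is zero.

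Residual confounding could also leave an association if age were badly modelled or cardiovascular history poorly recorded. However, age is known accurately, you are checking linearity, and previous events are usually well documented. A substantial part of their effect would have to escape adjustment to produce a convincing false signal, which seems unlikely.

I would expect an unadjusted hazard ratio above one that falls to about 1.0 per standard deviation after adjustment, with age and previous events retaining their associations. The standard error of the log hazard ratio should be roughly 0.11 to 0.13, allowing for the peptide's correlation with the covariates, so an estimate of 1.0 would have a 95% interval of roughly 0.8 to 1.3. It will most likely be non-significant, apart from the usual one-in-twenty chance. You would report no evidence of independent prognostic value, while recognising that a modest effect could not be excluded.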